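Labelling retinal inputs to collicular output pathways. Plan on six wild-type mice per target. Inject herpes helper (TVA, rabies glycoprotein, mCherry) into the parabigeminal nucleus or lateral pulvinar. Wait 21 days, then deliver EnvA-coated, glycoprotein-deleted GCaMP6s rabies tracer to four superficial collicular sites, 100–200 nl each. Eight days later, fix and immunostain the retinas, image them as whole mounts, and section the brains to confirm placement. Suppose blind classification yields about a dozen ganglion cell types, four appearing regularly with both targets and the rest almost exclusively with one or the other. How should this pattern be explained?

The helper travels retrogradely from the injected nucleus, supplying TVA and glycoprotein to collicular neurons that project there. The tracer enters those neurons and crosses one synapse, so labelled ganglion cells should be inputs to that pathway.

Could the tracer instead have entered retinal terminals directly, creating the four shared types? EnvA needs TVA, which wild-type mice lack, so this would require substantial contamination with unpseudotyped particles. Such entry would also be indifferent to the helper target. Most mouse ganglion cells project to the colliculus, and both groups receive the same collicular injections, so it would give a broad, similar mixture in both. Instead, about eight of twelve types are nearly absent from one group. Background that low cannot reasonably account for four types appearing regularly.

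The pattern reflects selective, partly overlapping wiring. Collicular neurons projecting to the parabigeminal nucleus and those projecting to the lateral pulvinar each sample a limited set of ganglion cell types, with four types feeding both pathways and the rest routed preferentially to one.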